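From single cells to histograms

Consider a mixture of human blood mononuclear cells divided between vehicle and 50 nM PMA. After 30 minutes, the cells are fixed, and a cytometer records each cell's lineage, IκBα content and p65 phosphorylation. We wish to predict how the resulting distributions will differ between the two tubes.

Each stimulated histogram is a mixture: f × responding distribution + (1 − f) × resting distribution, where f is the fraction activated.

PMA bypasses antigen receptors to activate protein kinase C, which drives IκB kinase, lowering IκBα and raising phospho-p65. Unlike cytokine production, this chain needs no ionomycin. Therefore, predict f near one for both T and B cells, with no substantial resting peak.

Monocytes lack a robust response here, which is an observation this reasoning cannot supply. Donor evidence is sparse, so verify each lineage against its vehicle histogram.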